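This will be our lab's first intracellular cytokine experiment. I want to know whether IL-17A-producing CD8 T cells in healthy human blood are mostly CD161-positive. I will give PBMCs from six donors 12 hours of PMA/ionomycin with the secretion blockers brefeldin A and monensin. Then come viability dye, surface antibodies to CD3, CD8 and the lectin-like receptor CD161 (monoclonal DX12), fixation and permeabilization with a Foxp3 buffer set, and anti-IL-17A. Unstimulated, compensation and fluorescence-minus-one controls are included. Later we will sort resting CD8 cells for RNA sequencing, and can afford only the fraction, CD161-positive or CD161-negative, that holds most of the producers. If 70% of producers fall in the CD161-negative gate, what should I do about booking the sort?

That 70% would describe cells that fail to bind DX12 after twelve hours of stimulation. The sorter will see resting cells. For one to predict the other, a producer has to keep its CD161 status throughout the culture.

Could fixation erase the signal? The antibody goes on first, so epitope destruction is unlikely, and the unstimulated sample would reveal damage to the fluorophore. Could the producers be background events? They are rare in healthy blood, but the viability dye, unstimulated sample and gating controls address that reasonably well.

What about the stimulation itself? PMA and ionomycin drive several receptors off the surface, and I know CD161 can fall with strong activation. Brefeldin A and monensin would also hinder its replacement. A cell could start positive, make IL-17A and finish negative, with every staining control looking perfect. I also know that human blood CD8 cells making IL-17A are largely CD161-high, many being MAIT cells, which makes a negative majority suspicious.

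Would comparing overall CD161 frequencies with the unstimulated tube settle it? A drop would support receptor loss, but producers may be under one percent of CD8 cells, so they could all change gates with little effect on the total. Staining after permeabilization would miss any receptor already degraded. I need to assign identity before stimulation.

A small separation does that without any sequencing cost. I can sort resting CD8 cells from two or three donors into CD161-positive and CD161-negative tubes, stimulate them separately, and count producers by tube of origin. Bound DX12 is unlikely to matter much, because these stimuli bypass surface receptors. Since I want the fraction holding most producers, I must weight each tube's producers per input cell by that fraction's share of resting CD8 cells.

I would not book the negative fraction on this result. I will run the small separation first and commit the sequencing sort to whichever fraction wins. I think that will probably be the CD161-positive one.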